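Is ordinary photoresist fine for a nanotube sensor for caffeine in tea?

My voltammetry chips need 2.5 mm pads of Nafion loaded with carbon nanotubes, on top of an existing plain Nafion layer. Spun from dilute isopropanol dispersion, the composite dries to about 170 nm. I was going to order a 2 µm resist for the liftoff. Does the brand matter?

Think about height first, and order something that gives 15–20 µm, such as AZ 4620. Your composite goes on as tens of micrometres of liquid, so being ten times taller than the dried layer may not suffice. Deep wells let each pad become a separate puddle during evaporation. Shallow ones favour an unbroken film that can peel pads off with it. This is one lab's working practice, and thinner resist has not been ruled out, so try a spare chip and see whether every pad survives with clean gaps.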